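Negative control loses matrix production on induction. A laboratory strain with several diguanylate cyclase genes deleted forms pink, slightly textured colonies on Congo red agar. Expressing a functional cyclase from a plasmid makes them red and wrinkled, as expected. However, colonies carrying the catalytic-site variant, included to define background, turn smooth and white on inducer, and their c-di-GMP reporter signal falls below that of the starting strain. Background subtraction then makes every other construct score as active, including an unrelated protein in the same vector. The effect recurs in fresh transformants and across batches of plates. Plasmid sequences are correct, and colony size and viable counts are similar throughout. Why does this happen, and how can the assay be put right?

The variant is probably lowering the free c-di-GMP supplied by the remaining cyclases. It therefore sits below true background, and subtracting it makes even an unrelated protein look active. Dead cyclases don't always do this, so check that colonies carrying empty vector stay pink and keep their reporter signal on inducer.

There are three plausible mechanisms:

1. An intact inhibitory site can still bind c-di-GMP, so the overexpressed protein acts as a sponge. Changing that site's conserved arginine to alanine in the variant should restore pink colonies.
2. If the protein has a functional EAL or HD-GYP domain, unopposed phosphodiesterase activity becomes the leading suspect. Inactivate that domain too.
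3. Inactive subunits may interfere with native cyclases, which work as dimers, or stimulate native phosphodiesterases. Suspect this if the other changes fail, and reduce expression.

To distinguish them, check the domain annotation, then measure total c-di-GMP by LC-MS after denaturing extraction. A preserved or raised total despite low reporter signal favors sequestration, whereas a fall favors degradation or reduced synthesis. Blot any new variants, since an unstable protein would also restore pink colonies.

The assay can be fixed without settling the mechanism. Define background using induced empty vector on every plate, and confirm that it matches the starting strain and unrelated protein. Score constructs as active only when three independent transformants exceed the spread of those controls, and report the catalytic variant separately, as a test of whether the effect needs catalysis. Existing results can be provisionally rescored against the unrelated protein.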